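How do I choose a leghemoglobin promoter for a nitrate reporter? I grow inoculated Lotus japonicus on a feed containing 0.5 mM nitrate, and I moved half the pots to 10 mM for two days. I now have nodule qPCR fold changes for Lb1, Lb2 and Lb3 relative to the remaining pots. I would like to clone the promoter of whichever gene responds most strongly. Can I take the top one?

Remeasure before cloning, because your reference pots may already be repressed. Although 0.5 mM permits nodulation, two days of it can remove roughly one to two thirds of these transcripts. The most sensitive gene loses most, which can scramble your ranking.

Raise inoculated plants without nitrogen for four weeks, then give 0, 0.5 or 10 mM KNO₃ for two days, alongside a matching KCl control. Harvest together and rank the genes by expression at 0 mM divided by expression at 10 mM. Continuous low nitrate may act differently, so include your usual feed to check it.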